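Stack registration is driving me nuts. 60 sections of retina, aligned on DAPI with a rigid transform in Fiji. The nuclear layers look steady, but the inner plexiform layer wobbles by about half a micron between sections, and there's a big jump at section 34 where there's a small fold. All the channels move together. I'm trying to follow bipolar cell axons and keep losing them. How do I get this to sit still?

Your best bet is to register on a channel with structure in the inner plexiform layer, and to allow more than a rigid transform. DAPI gives almost no landmarks there, and each section compresses and stretches a little differently, so the nuclei can look aligned while the neuropil between them drifts. Since all channels move together, you only need one good set of transforms.

Keep the DAPI alignment as a first pass, then crop to the plexiform layer with a margin of nuclei on each side. Refine on a dense channel that persists between sections, such as tubulin, synapsin or VGluT1, or a sum of several. In Register Virtual Stack Slices, choose rigid for feature extraction and affine for registration, use a clean central section as the reference, and save the transforms. Apply those to the other channels with Transform Virtual Stack Slices.

Leave section 34 out while doing this and align 33 directly to 35, because a fold can pass its error along to every later section. Afterward, fit 34 separately with the fold masked, or put in a blank slice to preserve the z spacing. You can usually follow an axon across one missing ultrathin section. If the jump remains, check for lost or misordered sections there, and place manual landmarks on either side in BigWarp.

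If affine still leaves local wobble, use elastic alignment in TrakEM2, comparing each section with two or three neighbors on each side. Keep the mesh fairly stiff, and avoid aligning solely on sparsely labeled axons, as the fit can straighten them or pull different ones together.

Try sections 25 to 45 first and reslice them into a side view. A sawtooth shared by neighboring axons means there is still alignment error, while a single step points to one bad section. If the axons run smoothly but fade in and out, trace on a running projection of three sections.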